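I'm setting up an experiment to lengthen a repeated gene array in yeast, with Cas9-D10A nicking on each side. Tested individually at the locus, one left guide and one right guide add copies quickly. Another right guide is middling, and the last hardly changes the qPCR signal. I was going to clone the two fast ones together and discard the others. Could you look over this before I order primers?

A quick ranking would discard what may be your best partners. Two fast guides together can give less than their summed rates, sometimes nothing, whereas an almost silent guide can multiply a fast one's effect.

Keep the strong left guide and combine it first with the middling right guide, then with the weakest. Recheck solo strengths if any target's position changes. Compare copies gained per generation in replicate cultures, and take the highest. Few pairs have been examined and no best ratio is established, so include your original pair for comparison.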